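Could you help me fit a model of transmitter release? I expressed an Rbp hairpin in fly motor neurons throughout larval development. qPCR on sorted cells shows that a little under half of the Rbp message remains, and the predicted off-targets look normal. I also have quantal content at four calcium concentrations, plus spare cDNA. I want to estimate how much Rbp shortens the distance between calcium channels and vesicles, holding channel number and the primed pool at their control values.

Recordings like yours come from neurons that have had days to adjust their gene expression. Chronic Rbp RNAi can halve unc-13 mRNA, deplete Unc-13A protein almost as much as direct knockdown does, and lower cac and Rim. Off-target predictions miss this. Your fixed parameters may therefore have changed, and the fit would misread lost priming or channels as extra distance.

Before fitting, do the following:

1. Assay unc-13, then cac and Rim, against controls matched for driver, transgenes and insertion site.
2. Compute E^(control Ct − knockdown Ct), where E is amplification per cycle. Divide by the geometric mean of that quantity for αTub84B and EF1α.
3. Treat a partner as preserved only when its confidence interval excludes a drop that would alter your fit.
4. Check decreases by summing immunostaining intensity within each Brp-marked active zone.

If partners fall, constrain pool size and channel abundance independently, and report the distance as describing a combined perturbation. How much of the release defect comes from Unc-13 loss is unproven, so restore it before assigning a share to Rbp.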